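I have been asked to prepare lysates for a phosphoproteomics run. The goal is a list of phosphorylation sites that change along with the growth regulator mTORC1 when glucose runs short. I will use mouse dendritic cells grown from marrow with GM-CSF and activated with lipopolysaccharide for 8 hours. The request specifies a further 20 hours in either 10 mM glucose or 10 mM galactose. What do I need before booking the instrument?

I need a different starvation sample. In these activated dendritic cells, lowering glucose activates the energy sensor AMPK and shuts down mTORC1, but galactose replacement does neither. My list would come from cells with mTORC1 still running.

I will titrate glucose down from 10 mM in glucose-free RPMI with dialysed serum, adding no other sugar. I will blot phosphorylated S6K, an mTORC1 target, using 20 nM rapamycin to show full inhibition. For the run, I will compare 10 mM glucose with a concentration that reaches the rapamycin level while leaving the cells viable.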